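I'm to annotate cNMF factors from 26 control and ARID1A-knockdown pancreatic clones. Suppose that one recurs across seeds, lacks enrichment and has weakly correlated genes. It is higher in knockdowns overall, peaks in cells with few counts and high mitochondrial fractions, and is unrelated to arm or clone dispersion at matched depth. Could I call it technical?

Dismissing whatever looks untypical risks losing a whole class of real signals. After ARID1A knockdown, a shapeless factor can reflect cells diverging from one another, probably by derepressing different genes. Establishing that takes similarity and dispersion tests against shuffles, plus independent support.

For me to make that mistake, however, I'd have to be rejecting on appearance a factor that follows real heterogeneity. Such a factor should keep its link to dispersion when depth is equalized. This one has no such link, loses its association with knockdown, and marks poor libraries. Those are positive grounds for the ordinary reading. I'd label it technical and move on to the remaining factors.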